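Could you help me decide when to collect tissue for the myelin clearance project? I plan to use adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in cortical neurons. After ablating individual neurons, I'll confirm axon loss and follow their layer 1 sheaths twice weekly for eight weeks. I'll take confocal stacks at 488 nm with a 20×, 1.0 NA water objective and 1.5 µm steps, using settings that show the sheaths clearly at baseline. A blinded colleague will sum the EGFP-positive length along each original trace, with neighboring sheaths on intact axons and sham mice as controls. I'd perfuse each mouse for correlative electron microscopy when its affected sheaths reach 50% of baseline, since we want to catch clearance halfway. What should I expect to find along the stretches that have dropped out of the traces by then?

Your traces measure how much sheath is bright enough to see, and that can fall for reasons other than clearance. You're killing the neuron, so the oligodendrocyte should survive, leaving a living sheath around an emptying space. We need to think about how that sheath will look.

Bleaching or a clouding window could shorten the traces, but either should also affect the neighboring sheaths, and the shams will reveal damage from the procedure. Blinding takes care of the tracer's expectations. I'm comfortable on those points.

What those controls can't reveal is a change in visibility confined to sheaths that lose their axons. Membrane-tethered EGFP is likely to be largely excluded from compact myelin, so much of your signal comes from cytoplasmic channels, loops and the outer surface. If an empty sheath collapses or loses cytoplasm, it could become much thinner and dimmer while keeping many of its wraps. Settings chosen for healthy sheaths could miss it, and 1.5 µm steps won't help with a faint remnant lying between planes. Your colleague would score that stretch as zero while the controls still looked perfect.

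So I'd expect at least some of the missing stretches to contain collapsed myelin or thin oligodendrocyte processes, especially where a gap lies between two pieces that stay aligned over successive visits. Others may contain myelin inside microglia, where acidity quenches EGFP, and some may be truly cleared. I'm fairly confident the traces risk overstating removal, though I can't predict by how much. At 50% of baseline length, you could be well short of halfway, and perfusion would end your chance to find out.

Hold off on using that trigger for the whole cohort. Take a few mice first, and when they reach 50%, collect a more sensitive, finely stepped stack of the gaps, then perfuse and examine those same stretches by electron microscopy. If they are empty, keep your rule. If sheath remains, use the imaging that best detects it to time collection in the remaining mice.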